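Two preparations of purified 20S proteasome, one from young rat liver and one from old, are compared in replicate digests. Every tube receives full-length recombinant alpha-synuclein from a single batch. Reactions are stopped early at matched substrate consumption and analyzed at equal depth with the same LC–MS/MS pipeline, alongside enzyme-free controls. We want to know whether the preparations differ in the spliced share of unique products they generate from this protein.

A quick comparison would mistake a substrate effect for an enzyme effect if one preparation had received shorter peptides. We can derive whether that danger applies here.

Suppose there are N unique products, and a fraction w retain an original substrate end. If a fraction T of those is spliced, and a fraction I of the remainder, the spliced count is NwT + N(1 − w)I. Dividing by N gives the share, S = wT + (1 − w)I. In peptide digests, T usually far exceeds I, probably because end fragments need only one cut. Shortening the substrate raises w and hence S, with no change in the enzyme.

Here, however, every tube contains the same recombinant protein. Length and ends are identical, so any shift in w is itself a difference between the preparations. Nor is there a chemical synthesis step to supply deletion impurities that mimic splices after cleavage.

The ordinary calculation therefore stands. Remove control hits, divide unique spliced products by all unique products in each digest, and report the difference between preparations with an interval based on the replicates.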